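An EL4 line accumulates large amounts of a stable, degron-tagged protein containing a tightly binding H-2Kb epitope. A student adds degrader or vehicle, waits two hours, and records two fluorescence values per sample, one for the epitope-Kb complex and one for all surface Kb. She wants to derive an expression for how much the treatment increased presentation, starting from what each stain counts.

Write total Kb as T = E + B, where E counts epitope complexes and B counts all others. Constant T requires each new complex to displace another. If peptides are limiting, degradation instead stabilizes additional molecules, raising both E and T. Normalizing then gives (E₁/E₀)/(T₁/T₀), understating induction by the total's fold rise.

Therefore, subtract stained antigen-free background from the epitope signal and report treated/vehicle, listing T separately. Test specificity by checking that non-presenting Db and treated antigen-free cells stay flat. Evidence for rising totals is narrow, so measure T yourself.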